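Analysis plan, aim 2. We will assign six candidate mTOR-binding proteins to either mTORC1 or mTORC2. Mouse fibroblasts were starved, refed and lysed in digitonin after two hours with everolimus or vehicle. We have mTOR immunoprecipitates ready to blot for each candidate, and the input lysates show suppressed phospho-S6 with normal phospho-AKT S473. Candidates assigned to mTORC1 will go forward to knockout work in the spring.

Two hours of everolimus can lower both Rictor and Raptor in mTOR immunoprecipitates while phospho-AKT stays normal. Phosphorylation reports net signaling, whereas a pulldown reports associations that survive extraction. A candidate that falls with drug could therefore belong to either complex.

We will calculate each protein's ratio to precipitated mTOR, divide by the vehicle ratio, and expect values below one for both Raptor and Rictor. Because evidence across cells and buffers is thin, we will measure both. Falling candidates will be labeled only as drug-sensitive. Assignment will require separate Raptor and Rictor immunoprecipitations from untreated cells.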